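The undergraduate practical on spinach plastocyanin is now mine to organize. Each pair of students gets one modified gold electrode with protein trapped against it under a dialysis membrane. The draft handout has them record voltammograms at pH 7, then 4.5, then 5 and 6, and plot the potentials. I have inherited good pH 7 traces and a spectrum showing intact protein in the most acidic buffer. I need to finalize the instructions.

That second step worries me. The spectrum shows survival in solution, but contact with an electrode in acid can inactivate a protein for good, probably by distorting it. The membrane only prevents escape. The evidence comes from few systems, so I must test our protein on our coating.

I will prepare a separate electrode for each half unit below pH 7, take it to that value, and return it to 7. Dividing the baseline-subtracted peak area afterward by the area beforehand gives its recovery, which I will compare with an electrode given matching changes of pH 7 buffer. Plastocyanin's reduced copper site also protonates reversibly in acid, so the return scan is what separates a temporary change from damage.

If a loss persists despite added salt and normal solution absorption and circular dichroism, I will suspect the surface and end the class series above that pH.

The handout will run from neutral downward within the verified range and finish with a repeat at 7. Students will leave collapsed waves unfitted and replace any preparation that does not recover.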